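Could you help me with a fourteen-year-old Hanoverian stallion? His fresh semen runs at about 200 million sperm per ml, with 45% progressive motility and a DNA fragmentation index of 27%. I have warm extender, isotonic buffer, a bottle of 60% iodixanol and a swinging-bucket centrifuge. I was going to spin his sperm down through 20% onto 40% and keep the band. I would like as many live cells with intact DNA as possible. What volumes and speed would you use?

Change the layout first. His dead and fragmented sperm will land on 40% right beside the good ones, leaving the index about where it started. You need a step at 30% iodixanol (1.163 g/ml), which is denser than most intact sperm but lighter than the damaged population.

Combine two parts stock with one part buffer for the cushion, and one part stock with two parts buffer for the overlay. Mix 0.5 ml of gel-free semen, 0.5 ml of extender and 1 ml of stock. In a 15 ml tube, lay this over 2 ml of cushion and cover it with 2 ml of overlay. Run it at room temperature for 20 minutes at 1,000 × g.

Clear away the misshapen sperm at the surface and keep the band directly beneath the 20% overlay. With his level of damage, be prepared to lose most of the cells. Few horses have been assessed this way, so test fragmentation, viability, motility and morphology in each band and the original sample. The deepest band should hold most of the damage.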